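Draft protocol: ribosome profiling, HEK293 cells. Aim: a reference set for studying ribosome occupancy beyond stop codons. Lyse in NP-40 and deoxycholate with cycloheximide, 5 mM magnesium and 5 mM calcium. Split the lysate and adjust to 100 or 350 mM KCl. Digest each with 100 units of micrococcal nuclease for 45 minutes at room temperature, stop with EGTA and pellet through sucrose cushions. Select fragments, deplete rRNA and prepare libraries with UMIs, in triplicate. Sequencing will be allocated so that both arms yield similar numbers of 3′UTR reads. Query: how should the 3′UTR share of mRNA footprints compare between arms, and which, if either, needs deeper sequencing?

My first thought is that 350 mM KCl should strip RNA-binding proteins and destabilise ribosomes lacking a nascent chain, while elongating ribosomes survive. That would lower the 3′UTR share and call for deeper sequencing of the high-salt arm. But this reasoning treats salt as a wash applied to equally digested material. Here it is present during digestion, and micrococcal nuclease is inhibited by raised ionic strength. Equal units for equal times will probably give a milder digest at 350 mM.

Calcium is sufficient and matched, as are cycloheximide and the starting lysate, so none should separate the arms. UMIs will handle amplification duplicates, but cannot correct for which fragments were released.

What would milder digestion do to the ratio? Coding regions carry closely spaced ribosomes, and a footprint is recovered only if the nuclease cuts near both sides. Uncut linkers leave disomes and longer pieces that pellet but are lost at size selection. An isolated ribosome in a 3′UTR has more exposed flanks, often rich in A and U, which this enzyme prefers. Its footprint should therefore suffer less. Gentler digestion may also spare loosely protected fragments, and leave other 3′UTR complexes tethered to ribosomes through the cushion. These effects raise the 3′UTR share without any change in occupancy in the cell.

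Salt stripping pulls the other way, so I cannot be sure of the net result. Still, the cushion already removes much of the free protein-bound RNA in both arms, which limits what high salt can additionally remove.

I expect, with modest confidence, a higher 3′UTR share at 350 mM, making the 100 mM arm the one that needs deeper sequencing. Results on this salt effect differ between labs, however. I would sequence all six libraries shallowly first and allocate the remainder inversely to their deduplicated 3′UTR yield per raw read. I would also compare fragment lengths between arms before interpreting any difference as ribosome occupancy.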